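Whenever an assay demands more than the thing you're looking for, some real examples will slip past it. Take an immunologist checking a protein made in endotoxin-free bacteria. Cells that report through the endotoxin receptor stay quiet, yet broadly responsive immune cells react, probably to stray bacterial lipoproteins. To register in the first test, a contaminant had to be stimulatory and also use that particular receptor. The silence answered a narrower question than she intended.

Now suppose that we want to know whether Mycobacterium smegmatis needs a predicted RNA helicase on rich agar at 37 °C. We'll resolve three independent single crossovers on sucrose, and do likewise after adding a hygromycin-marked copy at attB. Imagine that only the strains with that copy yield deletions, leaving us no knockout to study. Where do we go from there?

Ask what else a positive result would have required, because every added requirement is another way to get a false negative. Her contaminant had to use the right receptor. Our mutant has to be generated, persist among wild-type cells and come through sucrose. If it stumbles there, we'll label the helicase essential when the cell could live without it. She can switch to a broader detector, but we need a different route to the mutant.

So remember that a mutant you couldn't isolate may grow perfectly well. Take the confirmed deletion strain and transform it with an empty kanamycin-marked attB vector. In a second cuvette, use just as much of that vector with the helicase gene. Select on kanamycin only, give slow colonies time, and find those that have lost hygromycin resistance. Verify them by PCR and Southern blot. If only the second cuvette yields swaps, you have good evidence of essentiality. If the first does about as well, the helicase is dispensable, and your knockout is on the plate.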